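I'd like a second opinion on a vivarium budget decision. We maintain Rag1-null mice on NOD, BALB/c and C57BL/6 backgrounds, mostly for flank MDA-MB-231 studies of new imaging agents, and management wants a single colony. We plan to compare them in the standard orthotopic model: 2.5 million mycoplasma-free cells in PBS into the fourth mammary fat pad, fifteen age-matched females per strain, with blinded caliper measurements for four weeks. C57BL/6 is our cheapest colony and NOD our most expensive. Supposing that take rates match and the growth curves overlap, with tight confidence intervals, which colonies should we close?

Overlapping curves with tight intervals would seem to favour keeping C57BL/6. Fifteen matched females per strain, blinding and clean cells leave me little concern about noise or bias. What needs thought is whether a tie in this model carries over to the flank studies you actually run.

All three strains lack mature B and T cells, but their innate defences differ. NOD has weaker NK function, lacks complement C5, and carries a SIRP alpha variant that binds human CD47 strongly, restraining its macrophages. C57BL/6 lacks those advantages and is generally the least hospitable of the three to human cells. A tie could mean that MDA-MB-231 is indifferent to these defences, or that the implantation conditions conceal them.

Concealment seems plausible. A bolus of 2.5 million cells quickly conditions its own neighbourhood, and this line secretes factors that recruit and reprogram myeloid cells. In the fat pad it can also draw on adjacent adipocytes and a good blood supply. Enough cells may establish there to make early innate killing irrelevant to caliper readings. Under flank skin, with less stromal support and poorer vascular access, fewer cells are likely to survive, and the same killing could decide whether a tumour takes or how long it lags. Matrigel, if you use it, might narrow that gap, but this comparison would not tell you.

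I can't say that C57BL/6 will fail in the flank, but I'm fairly sure an orthotopic tie would not establish equivalence there, and rebuilding a colony is slow. Close none on that result. Move the planned comparison to the flank, using your routine cell dose, vehicle and study length. If the strains still match, close NOD and BALB/c. Otherwise, keep the cheapest one that reliably gives usable tumours.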